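A vial of flies can be thrown away on the strength of one ordinary-looking DNA band. Geneticists who make mutants by removing a mobile element usually look for a deletion at its former address. Yet a line can seem intact there and still lack detectable protein, possibly because of slight damage farther away.

A culture well can be written off just as quickly. Researchers who count mammary progenitors by the visible structures they build miss those making tiny clones, which reveal themselves only on replating. Either way, a search designed around conspicuous examples finds mainly more of them.

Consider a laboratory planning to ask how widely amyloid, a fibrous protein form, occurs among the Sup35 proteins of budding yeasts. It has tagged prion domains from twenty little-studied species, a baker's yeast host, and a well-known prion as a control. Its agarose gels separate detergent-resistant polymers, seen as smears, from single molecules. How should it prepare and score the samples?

The temptation is to let the familiar control define success: a smear without heating, and none after boiling. Like the expected deletion or the visible clone, that describes only some true cases, and could make amyloid seem rarer than it is.

Unfamiliar amyloids can partly survive boiling. Some enter the gel only afterwards, probably because heat breaks them into smaller polymers, though how often is unknown. Boiling everything would erase the fragile kinds instead.

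The laboratory should divide each sample in 1% SDS detergent, boil half for seven minutes, and leave half at room temperature. Provided the control collapses, a smear in either half counts as evidence, to be backed by the amyloid dye thioflavin T.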